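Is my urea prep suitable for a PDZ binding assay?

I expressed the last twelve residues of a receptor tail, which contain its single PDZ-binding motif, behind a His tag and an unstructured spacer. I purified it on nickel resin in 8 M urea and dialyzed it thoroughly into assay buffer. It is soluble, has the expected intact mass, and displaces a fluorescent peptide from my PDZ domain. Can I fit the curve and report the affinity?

Best answer: Yes, go ahead. Urea becomes a concern when a seemingly disordered fragment binds through two separated motifs. Local structure may position them to bind together, and dialysis may not bring it back. Such fragments call for native purification and a check of the weaker motif's pocket.

Your construct has just one short motif, so there is no arrangement between motifs to lose. Fit the displacement curve with your usual competition model, using the probe's measured dissociation constant, and report the result. You have no reason to remake the protein.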